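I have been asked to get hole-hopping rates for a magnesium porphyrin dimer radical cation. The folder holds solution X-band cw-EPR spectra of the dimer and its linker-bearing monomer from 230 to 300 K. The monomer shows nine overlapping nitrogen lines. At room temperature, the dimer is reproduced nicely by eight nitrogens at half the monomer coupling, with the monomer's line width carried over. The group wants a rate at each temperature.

That unchanged width catches my eye. Hopping should narrow unresolved proton structure by up to √2, while finite rates add broadening. These may cancel, so the fit proves neither negligible protons nor fast-limit exchange, and nitrogen-only simulations could still fail.

I will measure proton couplings by frozen-solution ENDOR and exchange the largest isotropic ones alongside nitrogen. At each temperature, I will refit the monomer's residual width with that model at negligible exchange, fix it, and fit only the dimer's rate. Evidence for this is limited, so I will also fit without protons and compare.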